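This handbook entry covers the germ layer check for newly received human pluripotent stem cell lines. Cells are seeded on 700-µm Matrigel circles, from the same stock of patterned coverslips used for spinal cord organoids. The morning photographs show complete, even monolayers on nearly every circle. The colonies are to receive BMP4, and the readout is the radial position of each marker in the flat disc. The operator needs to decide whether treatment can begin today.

Begin BMP4 treatment today, using the confluent colonies as they are.

1. Confirm the assay on the plate label. Full islands cause trouble when SB431542 and CHIR99021 are meant to produce a central protrusion, because they mostly give domes despite correct markers. That work starts with islands at least about half covered but still unfilled. This plate is for flat BMP4 patterning, which normally starts at confluence, so there is no reason to reseed.
2. Mark intact, evenly covered circles for imaging. Torn or merged colonies have irregular boundaries, which distort measurements of distance from the edge.
3. Add BMP4 at the assay's established dose and for its usual duration. Keeping these fixed lets you compare the new line with earlier ones.
4. Fix the colonies and stain for the germ layer panel and nuclei. Include a familiar line so that a staining failure can be told apart from poor differentiation.
5. Plot each marker's intensity against radius and average across colonies. These profiles answer the question directly, since the assay concerns where fates appear and requires no upward growth.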